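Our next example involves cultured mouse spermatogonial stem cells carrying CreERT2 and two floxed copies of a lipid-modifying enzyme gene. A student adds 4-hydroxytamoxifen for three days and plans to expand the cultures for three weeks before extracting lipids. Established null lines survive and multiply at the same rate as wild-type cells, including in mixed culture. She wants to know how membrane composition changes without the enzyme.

Can she afford to wait? Yes, she can. Delay misleads you when cells that lose a protein die or arrest, because those that escaped deletion then take over the sample. In that case you would sample every couple of days and harvest before numbers fell. But her null cells keep pace with their neighbors, so the deleted fraction should hold steady while old protein and lipids turn over. She should harvest at three weeks, confirm that the enzyme is gone, and compare with identically treated cells lacking the floxed alleles.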